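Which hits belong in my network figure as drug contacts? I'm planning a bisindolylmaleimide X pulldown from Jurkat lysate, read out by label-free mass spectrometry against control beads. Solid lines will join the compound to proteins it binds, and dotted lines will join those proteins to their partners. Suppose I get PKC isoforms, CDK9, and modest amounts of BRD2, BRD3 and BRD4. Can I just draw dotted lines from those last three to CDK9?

Not on that evidence. This BET trio turns up on dissimilar kinase-inhibitor resins, and LY294002 engages BRD4's first bromodomain directly. With bisindolylmaleimide X, enrichment is weaker and less certain, and the route remains open.

Run one lysate on ligand-free beads and on your resin with vehicle, with saturating JQ1, and with MgATP. Blot BRD4, BRD2 and CDK9. A solid line is supported if the BET bands exceed background, JQ1 removes them but spares CDK9, and MgATP does the reverse. For now, connect them to the compound as putative direct binders, noting in the legend that indirect capture is possible.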